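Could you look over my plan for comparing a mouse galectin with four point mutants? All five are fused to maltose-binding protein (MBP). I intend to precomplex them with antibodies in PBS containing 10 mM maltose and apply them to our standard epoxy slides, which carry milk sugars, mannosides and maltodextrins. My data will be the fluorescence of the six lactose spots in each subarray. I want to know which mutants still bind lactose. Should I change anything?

A spot on these slides fluoresces when the antibody complex is held there, whichever half of the fusion is doing the holding. That matters when people read maltotriose and longer maltodextrins, because MBP keeps some signal on those spots even in 10 mM maltose. For a survey of the whole slide, I would use 10 mM maltotriose during binding and keep competitor in the washes.

Your comparison uses only lactose, which MBP does not bind. Any glow on the maltodextrins will never enter your numbers, so your buffer is fine.

1. Bring all five fusions to the same molarity, and precomplex them with identical amounts of antibody in your maltose buffer.
2. Give one subarray MBP alone, at that molarity and with the same detection, to provide the background.
3. Incubate, wash and scan all the subarrays alike, keeping the lactose spots below detector saturation.
4. Compare each mutant with the wild type, and count it as retaining lactose binding if all six spots are clearly above the tag's background.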